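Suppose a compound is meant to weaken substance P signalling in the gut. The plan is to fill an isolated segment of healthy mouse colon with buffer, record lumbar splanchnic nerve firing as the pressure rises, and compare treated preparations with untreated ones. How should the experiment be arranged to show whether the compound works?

Distension-evoked firing reveals such a compound only if substance P contributes to that firing. In isolated mouse colon, neither the NK1 receptor blocker aprepitant nor the release inhibitor cromolyn detectably reduces responses to a brief ramp (0-80 mmHg in about 100 seconds). It follows that an active compound can fail there too. Each drug, however, removes about a third of the overall response to slow filling to 120 mmHg. So fill at 1 mL/h to 120 mmHg, give separate preparations compound, vehicle or 10 µM aprepitant, and decide from the areas under their pressure-response curves.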